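A microbial ecologist would naturally trust a genus assignment that several tree-building methods support. But closely related freshwater bacteria differ at few ribosomal bases, and small errors in the reference alignment can misplace them in every tree. Agreement cannot test something that all the methods take as given.

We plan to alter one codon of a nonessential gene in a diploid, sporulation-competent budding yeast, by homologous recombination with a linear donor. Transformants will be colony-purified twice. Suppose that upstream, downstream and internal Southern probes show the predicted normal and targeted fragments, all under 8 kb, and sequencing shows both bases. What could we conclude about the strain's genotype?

Here too the tests rest on one premise, so they will all mislead if it is false.

- **The tree methods** correspond to the probes and sequencing.
- **The trusted alignment** corresponds to assuming that all normal signal comes from the untargeted chromosome.
- **The wrong genus** corresponds to calling a strain with two normal copies a simple heterozygote.

Targeting in mice can leave normal and mutant copies in a tandem duplication longer than the probed fragments. That is reason to check in yeast, where it would give exactly these results.

Conclude that the mutation is present, but that replacement is unproven. Sporulate the strain, dissect tetrads, and repeat the blot and sequencing on the haploid colonies. Clean replacement should give two purely normal and two purely mutant spores. If the mutant spores also carry the normal band and base, reject the strain.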